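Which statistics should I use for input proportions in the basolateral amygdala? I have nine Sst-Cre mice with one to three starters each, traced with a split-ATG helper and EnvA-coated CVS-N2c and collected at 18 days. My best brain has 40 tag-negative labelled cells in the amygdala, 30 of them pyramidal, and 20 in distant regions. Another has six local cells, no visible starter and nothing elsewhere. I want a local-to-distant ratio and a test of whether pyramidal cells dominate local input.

Your local counts need a measured baseline before any test. Helpers, including split-ATG ones, can express a little TVA without Cre. Pseudotyped tracer then enters cells that have no stainable tag and apparently too little glycoprotein for distant spread. They pass for local inputs and may account for all the local label in a sparse brain.

1. Inject several Cre-negative mice with the same batches and doses at the same coordinates, and sample them identically. Collect them at 18 days, since an earlier endpoint would underestimate labelling that accumulates.

2. Count local cells in each control (B). In each experimental mouse, count local cells excluding starters (L) and distant cells (D). Check that controls have no distant label, and compare how far labelling spreads in the two groups.

3. Calculate (mean L − mean B)/mean D. Bootstrap mice within both groups for an approximate interval. Do not take logs, as corrected counts may be zero or negative.

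4. Take the highest control count, Bmax, and calculate (L − Bmax)/D for each brain with distant label. Where L does not exceed Bmax, call the local labelling indistinguishable from background, but keep the brain.

5. Where L exceeds Bmax, charge all background to the pyramidal count C, using (C − Bmax)/(L − Bmax). If Bmax were 20, your best brain would fall from 75% pyramidal to 10/20, or 50%, and its ratio from 2 to 1. Neither dominance claim would survive.

6. Present raw, control and corrected numbers together, and claim only what remains.

Your six-cell brain probably shows background alone. Do not assume its starter died, because visible damage with CVS-N2c typically comes after about a month.

Subtraction cannot tell you which cells are connected, and a few controls give no strict ceiling. The result also describes only labelled cells, a small and possibly biased share of all inputs.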